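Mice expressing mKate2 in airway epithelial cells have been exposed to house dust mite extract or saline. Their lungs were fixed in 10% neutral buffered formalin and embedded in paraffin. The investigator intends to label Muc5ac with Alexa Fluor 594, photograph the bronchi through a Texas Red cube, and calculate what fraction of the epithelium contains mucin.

Each pixel records light from everything that the filters excite and transmit. Alexa Fluor 594 has excitation and emission peaks near 590 and 617 nm, while those of mKate2 lie near 588 and 633 nm. The cube accepts both.

This matters because mKate2 can emerge from fixation, embedding, dewaxing and rehydration still fluorescent, without any antibody or antigen retrieval.

Let S be the fraction of epithelium above threshold from stain, R the fraction above threshold from reporter, and O their overlap. A pixel is counted once whichever source lights it. Neglecting autofluorescence, the measured fraction is:

M = S + R − O.

The error is M − S = R − O. Since the overlap cannot exceed R, any error is upward. Suppose S were 0.15, R were 0.50 and O were 0.05. Then M would be 0.60, four times the true value.

Raising the threshold loses stain along with reporter when their brightness is similar. Masking reporter cells discards mucin within or beside them. The remedy is to measure where R is nearly zero, which leads to these steps.

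1. Dewax and rehydrate a reporter-positive section, add only DAPI, and image all candidate channels.
2. Image reporter-negative lung with the same allergen exposure, processing, camera settings and display range. Inflammation can alter autofluorescence, so matching matters. Extra signal filling epithelial cell bodies indicates mKate2.
3. Label Muc5ac on fresh sections with Alexa Fluor 647, exciting near 640 nm.
4. Choose the threshold from the controls, and confirm that the reporter-only section yields almost no area in that channel.
5. Verify stain specificity in reporter-negative lung, then divide positive area by epithelial area. With R and O near zero, M approximates S.

Evidence for survival is qualitative, and long fixation or heat retrieval may weaken the signal. The controls show how much remains under your protocol.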